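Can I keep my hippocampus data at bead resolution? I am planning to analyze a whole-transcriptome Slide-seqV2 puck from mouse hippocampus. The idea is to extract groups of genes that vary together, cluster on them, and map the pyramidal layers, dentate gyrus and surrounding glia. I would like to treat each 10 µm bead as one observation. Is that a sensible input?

Yes. Independent component analysis (ICA) suits this job, and both its components and the resulting clusters remain interpretable at 10 µm in this kind of data.

You would have reason to pool if you were imaging mouse brain with only a few hundred targeted genes. There, cell-sized square bins can leave many components describing one gene apiece, so 40 µm is the better starting width. But you have whole-transcriptome Slide-seqV2 from hippocampus, where the native size works. Pooling would blur the thin layers you want to map.

Remove nearly empty beads, normalize with sctransform and run FastICA, with 100 components as a reasonable starting number. Flip any component whose most extreme weight is negative, and retain those with kurtosis above 3. Name each from its spatial map and the genes whose loading z-scores reach 3 in absolute value. Set aside those you cannot interpret, then cluster the beads on the remainder.

Go ahead with one observation per 10 µm bead.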